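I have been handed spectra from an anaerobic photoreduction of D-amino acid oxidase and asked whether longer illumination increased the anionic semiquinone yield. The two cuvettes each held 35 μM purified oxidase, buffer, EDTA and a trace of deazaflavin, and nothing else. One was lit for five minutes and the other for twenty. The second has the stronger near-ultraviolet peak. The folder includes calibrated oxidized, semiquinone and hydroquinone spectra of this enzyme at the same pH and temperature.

My first question is whether the references describe the species in these cuvettes. They can fail when a partner protein binds the flavoprotein and changes how strongly its semiquinone absorbs. In that situation a fit may undercount the radical, and I would need a mixing control and spin counts by electron paramagnetic resonance.

Here the oxidase is the only protein, and the samples differ only in illumination time. There is no partner to alter its spectrum, so ordinary fitting is appropriate.

I will subtract the reagent blank and fit each full spectrum as A(λ) = l × Σ εᵢ(λ)cᵢ, where l is path length, εᵢ is each state's reference absorptivity and cᵢ is its concentration, constrained to be nonnegative. Including hydroquinone matters because further reduction can offset the semiquinone rise. I will check that the three concentrations add to about 35 μM and that the residuals show no structure.

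Then I will divide semiquinone by total enzyme flavin and report both yields with their fitting uncertainties. Their difference answers the question about illumination.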